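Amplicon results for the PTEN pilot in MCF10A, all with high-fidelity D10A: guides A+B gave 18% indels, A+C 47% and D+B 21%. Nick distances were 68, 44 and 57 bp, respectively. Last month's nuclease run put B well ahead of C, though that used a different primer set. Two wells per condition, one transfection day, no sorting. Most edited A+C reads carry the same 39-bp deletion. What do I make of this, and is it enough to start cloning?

I wouldn't clone for a null on these numbers yet. A+C edits best, but the 39-bp deletion is in frame and, if wholly within the exon, removes 13 amino acids and may leave functional protein. Since it accounts for most edited reads, frameshifts are below about 23%, possibly far below. With two independently edited alleles, that means at best about one clone in twenty with both frameshifted.

Rerank all three pairs by frameshift reads as a fraction of total reads, and look for microhomology at the deletion junction, which would make it likely to keep recurring. Check that your primers and alignment distinguish PTEN from its pseudogene PTENP1, ideally by priming in introns. The deletion might inactivate PTEN if it hits the phosphatase core, but you would have to demonstrate that, and it would not be a clean null.

B beating C as a nuclease is no contradiction. The primers differed, and a guide that is weak with the nuclease can work well in a pair, possibly because D10A needs only the HNH domain to cut. Shorter spacing may help, but both weaker pairs also contain B, so you cannot separate spacing from guide effects. Two wells on one day make A+C a credible lead for total editing and leave 18% and 21% indistinguishable.

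Repeat the three pairs, adding D+C if its PAMs face outward, although its spacing may be tight. Include an untransfected control and one or two new pairs, reconsidering any guides you dropped on last month's nuclease scores. Sort the brightest 10–20% using a fluorescent marker at 48 hours, and sequence around day five. Clone once frameshifts approach 50%, when 30–40 clones should give several nulls. If none gets close, try ordinary D10A or high-fidelity nuclease with B.

If time is short, plate sorted cells in conditioned medium during that repeat and keep only plates from the best pool. Confirm two or three clones by genotype, PTEN blot and raised phospho-AKT after growth factor withdrawal, keeping wild-type clones from the same sort as controls.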